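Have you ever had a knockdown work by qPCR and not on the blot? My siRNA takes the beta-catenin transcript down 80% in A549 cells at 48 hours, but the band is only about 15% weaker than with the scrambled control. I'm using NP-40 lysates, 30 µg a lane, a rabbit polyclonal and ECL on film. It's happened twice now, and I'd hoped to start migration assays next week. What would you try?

That mismatch is common with beta-catenin, and my best bet is that the protein needs longer to fall. The free pool turns over quickly, but much of it in A549 cells is bound to cadherins and lasts far longer. Film may also be hiding a real drop, because strong bands saturate easily.

Check the film first, since you can do that with the lysates you have. Run 5 to 10 µg of each beside a scrambled control series at 100, 50 and 25% of that load, and use a digital imager or very short exposures. If the 100 and 50% lanes look alike, you're saturated. Otherwise, read your knockdown against that series, using a total protein stain to check loading.

Meanwhile, set up a time course with harvests at 48, 72 and 96 hours, using your current siRNA dose, typically 10 to 25 nM. Seed sparsely enough to avoid confluence, since more junctions mean more stable protein, and include a set transfected again at 48 hours. Lyse in RIPA or hot SDS buffer, as NP-40 can leave some of the cytoskeleton-associated pool in the pellet.

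If the band still won't move, try a knockout-validated monoclonal. Beta-catenin runs at about 92 kDa, and a polyclonal could also be picking up its relative plakoglobin at about 82 kDa. AXIN2 qPCR on your existing cDNA is worth doing too, as a fall would suggest the signalling pool is already depleted, though no change says little if basal Wnt activity is low. Should the protein persist at 96 hours with a good antibody, move to shRNA or CRISPR.

Next week is still realistic if you start the time course now, but I'd want roughly 70% protein loss before committing. Time the migration assay to span the lowest protein level, probably 72 to 96 hours, and blot a parallel well. Include a second independent siRNA and a cell count, because beta-catenin loss can slow proliferation and mimic slower scratch closure.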